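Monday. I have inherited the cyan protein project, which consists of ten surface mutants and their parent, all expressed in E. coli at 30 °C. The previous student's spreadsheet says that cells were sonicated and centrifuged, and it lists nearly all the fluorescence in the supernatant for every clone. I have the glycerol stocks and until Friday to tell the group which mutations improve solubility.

Can that spreadsheet answer the question? Glowing tells me that a protein folded, but folded protein can still clump. The probe may have broken clumps into pieces too small to sediment, hiding the differences I need. I'll relabel those entries "extractable by sonication, solubility undetermined."

I need a gentler lysis. I'll grow triplicates under identical conditions, adding mEGFP and empty vector. Each weighed pellet gets 4 mL of B-PER per gram and 15 minutes of rocking at room temperature, with no sonication. After saving some whole lysate, I'll spin for 10 minutes above 20,000 × g and bring each pellet to its supernatant's volume in B-PER.

My score will be supernatant fluorescence divided by supernatant plus pellet fluorescence, using blanked, linear readings whose sum matches the whole lysate. Gaps smaller than replicate scatter count as ties. Poor mEGFP extraction would mean fixing lysis first, and a gel will reveal dark protein.

This is bench experience, and not every lab sees the effect, so I'll also sonicate portions of three cultures and compare.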